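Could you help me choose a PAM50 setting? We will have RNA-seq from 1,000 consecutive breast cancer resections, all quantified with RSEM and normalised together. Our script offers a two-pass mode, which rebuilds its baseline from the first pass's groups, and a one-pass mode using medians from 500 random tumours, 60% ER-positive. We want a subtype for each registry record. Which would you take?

The one-pass mode hangs everything on a single draw. An answer can repeat beautifully while such a choice stays put, then move when it changes. In MRI, two ways of calculating axon radius each survive rescanning, yet can contradict each other. Your equivalent of switching calculations is drawing another 500, and some apparently definite registry entries would change.

Take two passes. Many tumours correlate almost equally with two centroids, so even big ER-matched subsets leave around 5% of calls differing between runs. Make sure the second pass computes gene means within each preliminary subtype over all 1,000 tumours, averages them with equal weight, and subtracts that from the original log2 values before reclassifying. This leaves around 1% differing. Run about ten seeds and mark the records that still flip.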